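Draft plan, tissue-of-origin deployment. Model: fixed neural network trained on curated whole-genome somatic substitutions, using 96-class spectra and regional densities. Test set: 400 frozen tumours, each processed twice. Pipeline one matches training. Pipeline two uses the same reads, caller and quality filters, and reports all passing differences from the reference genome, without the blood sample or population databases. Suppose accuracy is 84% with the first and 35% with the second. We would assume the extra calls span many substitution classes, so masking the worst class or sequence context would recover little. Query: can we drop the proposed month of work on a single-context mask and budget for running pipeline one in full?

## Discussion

What does the blood sample do in pipeline one? It removes inherited variants, along with some mapping errors shared by both samples. Without it or population databases, each tumour gains roughly three to four million germline substitutions. A typical tumour has thousands to tens of thousands of somatic ones. The added calls will usually outnumber the signal a hundredfold or more.

Could one context still dominate? Methylated CpG sites mutate readily, so C to T changes there are enriched. But they are a minority of inherited variants. T to C changes, other C to T changes and transversions are all abundant. Even removing a whole substitution class would leave around two million unwanted calls or more.

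Could handling have added a narrow artefact that a mask would fix? The tumours are frozen, so formalin damage is not a concern. Oxidation during shearing can produce C to A calls. But both pipelines use the same reads, caller and filters, so such damage should largely appear in both. It cannot plausibly explain the gap.

Might the network be reacting to just one class anyway? That is conceivable, but the remaining spectrum would still be mostly germline. So would the regional densities, which normally carry much of the tissue information. A mask would also remove real somatic signal and give the fixed network an input unlike its training data.

I am confident that your assumption holds and that a single-context mask would recover little. Drop the month of work and budget for pipeline one in full, including the matched blood samples.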